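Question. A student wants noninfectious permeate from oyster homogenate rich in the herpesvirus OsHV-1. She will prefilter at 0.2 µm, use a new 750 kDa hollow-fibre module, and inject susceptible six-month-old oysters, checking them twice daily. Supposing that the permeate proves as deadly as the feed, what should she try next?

Model answer. Her only measure of progress is a severe challenge, and severe challenges can give identical results across a wide range of inputs. Hybrid male flies with altered mating preferences still wholly reject another species' females, probably because enough deterrent cues remain.

Enough virus may remain here, so she risks dismissing filtration as useless when it has removed most of the dose.

A 750 kDa module can pass around 5% of OsHV-1, contrary to predictions from size, and that portion can kill about as well as the feed, probably because mortality has plateaued. She should measure removal by qPCR, then refilter at 500 kDa, the highest rating with evidence, albeit sparse, of no deaths. She should test this permeate against feed and seawater, dropping to 300 kDa if it is still infectious.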